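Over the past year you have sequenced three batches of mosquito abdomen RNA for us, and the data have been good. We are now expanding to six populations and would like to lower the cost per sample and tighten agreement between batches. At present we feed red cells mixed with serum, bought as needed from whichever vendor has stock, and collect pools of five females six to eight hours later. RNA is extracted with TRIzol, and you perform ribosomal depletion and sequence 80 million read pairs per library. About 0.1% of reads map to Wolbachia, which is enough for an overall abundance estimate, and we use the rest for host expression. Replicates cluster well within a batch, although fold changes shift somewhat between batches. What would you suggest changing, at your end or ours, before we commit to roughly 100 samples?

I'd switch to stranded poly(A) libraries at 25 to 30 million read pairs, which is ample for host expression. You would lose useful Wolbachia reads, so measure its transcripts by RT-qPCR against a host gene, and its density by qPCR on DNA from the same pools. First compare both library methods on about six existing RNAs, since poly(A) selection needs intact RNA.

The likeliest cause of batch shifts is the meal. Some serum is sold heat-inactivated, which may blunt host and Wolbachia responses, so check your past lots. Reserve one unheated lot in single-use aliquots at -80 °C, and fix the red cell source, age and hematocrit. The effect in your populations is uncertain, so pilot heated against unheated portions before comparing with any heated batches. Collect fully engorged females at six hours, within 15 minutes, at the same time of day.

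Keep TRIzol and pools of five. Include all six populations and their controls in every feeding, extraction and library batch, plus a shared reference RNA.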